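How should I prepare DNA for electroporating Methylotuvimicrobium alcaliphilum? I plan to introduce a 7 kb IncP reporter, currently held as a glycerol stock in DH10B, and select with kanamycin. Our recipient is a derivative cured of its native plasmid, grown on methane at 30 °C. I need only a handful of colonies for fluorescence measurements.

An ordinary miniprep will do. Whenever DNA crosses between species, it is worth asking what methylation it carries, since the wrong pattern can prevent establishment. In this organism, trouble comes with plasmid from hosts missing Dcm, or Dam and Dcm together, perhaps because it gets cut. Your DH10B has both enzymes.

Dam⁺ Dcm⁺ E. coli is exactly the source recommended for M. alcaliphilum, and the native plasmid that may compete with IncP vectors is already gone from your strain. Grow the stock under selection, purify the plasmid, elute in water and electroporate it directly. Recover the cells, plate and confirm colonies by PCR as usual.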